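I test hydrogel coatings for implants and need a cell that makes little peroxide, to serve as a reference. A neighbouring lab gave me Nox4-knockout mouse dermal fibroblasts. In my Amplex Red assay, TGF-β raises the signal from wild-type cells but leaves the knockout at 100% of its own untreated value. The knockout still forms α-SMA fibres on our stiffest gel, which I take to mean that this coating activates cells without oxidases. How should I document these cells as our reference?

You could end up certifying a high-peroxide cell as your low reference, since 100% of untreated says nothing about the amount. NOX4 loss can remove the TGF-β rise yet lift the baseline, with NOX1 supplying the peroxide at unchanged expression while the shared subunit p22phox climbs.

That pattern comes from liver stellate cells, and reports elsewhere are mixed. Many fibroblasts do need NOX4, so check yours on the gel itself.

1. Most importantly, express both genotypes, with and without TGF-β, as H₂O₂ / (mg protein × hours). A usable reference must be low in absolute terms.
2. Measure the other Nox and Duox isoforms, p22phox, Noxo1, Noxa1, Rac1 and the Nox2 partners, and immunoblot any changes.
3. Try roughly 2.5 µM diphenyleneiodonium, reading peroxide at 24 hours and α-SMA at 48. Monitor viability, because it inhibits other flavoproteins.
4. Transiently silence Nox1, or another detectable candidate, looking for both readouts to fall. Confirm with single and paired knockdowns in wild-type cells and a second line.

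Your interpretation of the coating is tenable only if fibres persist once output is suppressed.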